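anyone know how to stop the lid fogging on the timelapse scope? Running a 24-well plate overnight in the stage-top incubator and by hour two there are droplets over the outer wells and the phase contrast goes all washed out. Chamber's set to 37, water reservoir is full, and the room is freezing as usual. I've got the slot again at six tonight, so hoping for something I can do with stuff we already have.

Your lid is colder than the humid air under it, so you need to warm the top of the plate. If the chamber has a heated glass cover, check that it's plugged in and switched on, then set it 2 to 3 degrees above the base, usually around 39 to 40 °C. In a cold room it may need a little more. Droplets starting over the outer wells fit with heat escaping at the edges.

Next, keep the cold air off it. Check that the chamber cover sits flat, deflect any air conditioning with cardboard, and wrap the sides and top edges in bubble wrap or foam, leaving the light path, vents and stage travel clear. If the scope has a heated enclosure, turn that on too. If there's no top heater at all, a loose plastic tent around the stage helps, kept well away from the lamp housing.

Preheat everything from five if the scope is free. Keep a spare sterile lid in the incubator, swap it on in the hood just before imaging, and carry the plate over in a polystyrene box with a flask of warm water. If you haven't seeded yet, use the middle eight wells. Either way, put warm sterile PBS in any empty wells and the gaps between them to buffer the temperature. Keep the reservoir full, since lowering the humidity will just dry out your medium.

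If you can get on this afternoon, run a dummy plate of water for a couple of hours and check that a middle well stays at 37 with the warmer cover. Otherwise, look in at eight, swap in another warm lid if needed, and recheck focus before leaving.

Should it still fog, cover the medium completely with warm, sterile, culture-grade mineral oil, roughly 0.5 mL per well, and run without the plate lid in the closed chamber. Skip that if you're using hydrophobic drugs, because they partition into the oil.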